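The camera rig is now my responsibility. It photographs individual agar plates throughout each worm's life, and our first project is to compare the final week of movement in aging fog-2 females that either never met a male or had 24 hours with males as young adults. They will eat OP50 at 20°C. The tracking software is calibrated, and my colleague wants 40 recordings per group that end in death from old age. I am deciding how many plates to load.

Filming will not spare these females their reproductive problems. I should expect vulval rupture to end half or more of the virgin recordings, and wall desiccation hardly any. Briefly mated females seldom rupture, but roughly half succumb to offspring hatching inside them. Only 40–45% of recordings will qualify, so loading 50 would yield about 20. Dividing my target by that fraction, I will load 90–100 virgins and as many confirmed mated females. Since findings differ between labs, I will first film some complete lives and verify each ending under the microscope.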